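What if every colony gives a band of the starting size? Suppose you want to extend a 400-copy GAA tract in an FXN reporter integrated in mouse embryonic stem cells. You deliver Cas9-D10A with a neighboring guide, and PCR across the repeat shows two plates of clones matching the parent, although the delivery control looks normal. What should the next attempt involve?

Uniform bands arise because nicking beside this tract produces no detectable expansion in these cells. A double-strand break does expand it, by about 100–240 copies in a few percent of clones, leaving most as they were.

Repeat the electroporation with wild-type Cas9, cutting 13 bp downstream. Since laboratories see different outcomes, check your yield against mock and same-guide D10A controls, using around 96 clones each. Validate larger bands with long reads. Allow up to 300 cut clones before rejecting the guide, and enlarge the experiment once gains are confirmed.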